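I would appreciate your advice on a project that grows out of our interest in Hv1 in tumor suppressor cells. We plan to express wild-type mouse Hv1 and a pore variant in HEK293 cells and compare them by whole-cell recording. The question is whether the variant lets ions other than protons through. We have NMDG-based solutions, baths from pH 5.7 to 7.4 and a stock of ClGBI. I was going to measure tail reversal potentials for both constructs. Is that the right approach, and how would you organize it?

Yes, you need reversal potentials. There is a way to identify Hv1 without them, used for monocytic suppressor cells from mouse Lewis lung carcinoma, whose currents seem too small for reliable tails. It relies on leak-corrected ramps, pH-dependent gating and ClGBI block, and it leaves selectivity unmeasured. Selectivity is exactly your question. A variant could retain its gating and drug sensitivity while passing another ion.

1. Record wild type, variant and mock-transfected cells under the same conditions. The mock cells will show how much background current to expect.
2. Begin with strongly buffered, sodium- and potassium-free solutions at pH 6.2 inside and 7.4 outside. Correct voltages for liquid junction potentials.
3. Run a step family to find where each construct activates. Choose a prepulse that gives clear tails without driving a large, prolonged proton efflux, which can alter internal pH.
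4. Follow the prepulse with steps to voltages on both sides of the expected reversal. Measure the decaying tail after the capacitive transient, and interpolate to the voltage at which its amplitude is zero.
5. Repeat at several bath pH values. At room temperature, the proton equilibrium potential is about 59 mV × (internal pH − external pH), or −71 mV in your starting solutions. Compare the variant with both this prediction and your wild type, since a shallow slope alone does not prove altered selectivity.
6. At constant pH, replace external NMDG with sodium or potassium. In separate exchanges, swap the main anion, for example methanesulfonate for chloride. A reversible shift in reversal that exceeds the junction potential change, and is absent in wild type, points to permeation by another ion.
7. Apply ClGBI last as a supporting check on the tails, remembering that a pore variant may bind it differently.

If the variant gives tails that are too small, improve expression or select cells with larger currents. Go ahead with your plan and base the conclusion on the reversal measurements.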